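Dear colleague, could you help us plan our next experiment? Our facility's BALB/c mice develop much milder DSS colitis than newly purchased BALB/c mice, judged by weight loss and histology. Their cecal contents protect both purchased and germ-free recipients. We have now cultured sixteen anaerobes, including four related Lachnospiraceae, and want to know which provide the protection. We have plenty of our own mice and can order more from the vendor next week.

Hold the order, and run the screen in your own mice after removing their protection with an antibiotic. The cecal transfers succeeded with all the donor's species present. An individual anaerobe may rely on companions that neither purchased nor germ-free mice have, whereas your treated mice may retain them.

Begin with a drug pilot. Try vancomycin in the water at 0.25 g/L for two weeks, alongside alternatives. Choose a regimen that makes colitis severe and, by sequencing, depletes your candidates without clearing everything else. A drug that takes out the companions instead could conceal a protective strain. Make sure protection is still absent after a drug-free interval covering both dosing and the DSS course.

For the screen, discontinue the antibiotic and assign one isolate to each group. On each of eight days, spin down 10 mL of a 48-hour anaerobic culture, take it up in 1 mL of saline, and gavage 200 µL per mouse. Start DSS afterward.

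Your facility's colony must also supply all four controls. Untreated mice receiving saline show full protection, and antibiotic-only mice receiving saline provide the baseline. Treated mice receiving an unrelated commensal test specificity, and those receiving all sixteen show whether your collection can restore protection.

Compare each isolate with the baseline, expressing weight loss as (isolate − baseline) / (untreated − baseline). Sequence feces too, since effective strains may pull the community back toward its original makeup. Test all four Lachnospiraceae, because relatives can differ.

Finally, take the hits into purchased and germ-free mice to learn whether they work unaided. A failure there does not cancel a hit.

This strategy has been examined for only one trait, and engraftment may explain part of its advantage, so track each strain. Should no antibiotic remove protection for long enough, use pools and leave-one-out mixtures in purchased mice, leaving single-strain negatives unresolved.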